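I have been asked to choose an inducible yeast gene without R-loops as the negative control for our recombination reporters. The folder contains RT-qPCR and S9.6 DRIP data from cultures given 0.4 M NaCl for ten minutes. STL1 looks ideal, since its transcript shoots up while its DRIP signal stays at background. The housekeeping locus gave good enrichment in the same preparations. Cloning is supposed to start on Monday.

I cannot call STL1 hybrid-free yet. That DNA was extracted unfixed, and freshly induced hybrids may be too fragile to reach the antibody, however well the housekeeping locus performed.

I need to trap them inside cells by R-ChIP. I'll salt-treat cells expressing FLAG-tagged RNase H1, crosslink with formaldehyde in the flask, shear the chromatin, pull down FLAG and quantify STL1. If occupancy rises with salt and exceeds both salt-treated empty vector and intergenic DNA, I'll pick another gene. The readout is indirect and its advantage under salt stress is unproven, so I'll run DRIP alongside.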